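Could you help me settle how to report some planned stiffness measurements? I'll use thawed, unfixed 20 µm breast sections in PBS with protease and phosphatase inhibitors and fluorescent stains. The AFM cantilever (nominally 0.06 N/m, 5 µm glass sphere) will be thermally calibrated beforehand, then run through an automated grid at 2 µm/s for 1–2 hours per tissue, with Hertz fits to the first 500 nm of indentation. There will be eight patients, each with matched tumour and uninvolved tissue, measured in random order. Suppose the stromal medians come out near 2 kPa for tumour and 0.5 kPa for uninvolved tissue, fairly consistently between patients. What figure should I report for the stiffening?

I first wonder whether debris collecting over an hour or two could change the cantilever's response. Added mass shifts its resonance, but these slow indentations depend on its static spring constant, which a soft protein film barely alters. Debris on the sphere could change the contact, but since the Hertz modulus scales with the inverse square root of radius, a fourfold error would need roughly a sixteenfold radius change. A soft clump could distort individual curves, but random order and consistent results across patients make that an implausible source of the difference.

I also consider the glass beneath the section. A 500 nm indentation gives a contact radius of roughly 1.1 µm in 20 µm of tissue, so I estimate an inflation of around 5%. It affects both tissues similarly and largely cancels in the ratio.

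I would therefore report that tumour stroma is about fourfold stiffer than matched uninvolved stroma, with median apparent Young's moduli of 2 versus 0.5 kPa, a difference of 1.5 kPa. For the final figure, I'd give the geometric mean of the eight within-patient ratios with its confidence interval, specifying thawed, unfixed sections indented at 2 µm/s.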